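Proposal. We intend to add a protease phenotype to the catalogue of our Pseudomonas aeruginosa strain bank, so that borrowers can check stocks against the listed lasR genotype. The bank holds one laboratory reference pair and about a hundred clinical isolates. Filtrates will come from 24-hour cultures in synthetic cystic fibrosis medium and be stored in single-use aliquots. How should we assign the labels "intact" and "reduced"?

Review. You will be judging one pathway from work that others can also perform, and shared work often continues when a contributor drops out. A nematode can learn an odour normally with one participating neuron type switched off, probably thanks to the rest of the circuit.

In your filtrates, enzymes beyond LasR's control might similarly maintain digestion of a general substrate. That mechanism is conjecture, but the risk is a catalogue that lists deficient stocks as intact.

In particular, avoid the customary hide powder assay, which misses some clinical lasR mutants even when the reference pair separates well. Assign labels from casein and elastin together. Use density-matched filtrates, measuring milk agar clearing after 16 hours at 37°C and Elastin-Congo Red release at 495 nm, each calibrated with wild-type dilutions and clinical control pairs. Enter "intact" when both are retained and "reduced" when both are low, and list persistent splits by substrate.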